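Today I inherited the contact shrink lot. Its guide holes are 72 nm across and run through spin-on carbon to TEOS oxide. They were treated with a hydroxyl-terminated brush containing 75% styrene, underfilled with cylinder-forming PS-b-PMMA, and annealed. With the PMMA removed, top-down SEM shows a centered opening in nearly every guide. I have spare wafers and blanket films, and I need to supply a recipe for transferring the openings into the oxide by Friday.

My first instinct is to etch through a few nanometers of brush, but that assumes the cylinders reached the bottom. A styrene-rich brush can turn carbon PS-wetting while TEOS stays PMMA-wetting. PMMA blocks then coat the floor, their PS partners stack above them, and the cylinder ends on tens of nanometers of PS. Acetic acid will not remove it, and my SEM images cannot exclude it. A brush-only budget could be roughly ten times too small.

1. I will prepare blanket carbon and TEOS coupons, each with and without our brush.

2. I will coat them with lamellar PS-b-PMMA at 1.25 times its period L0, anneal, and inspect optically. Symmetric wetting favors nL0 and asymmetric wetting favors (n + 1/2)L0, for integer n. With PS on top, islands mean a PS-wetting substrate and holes mean a PMMA-wetting one. Hot anneals make the free surface nearly neutral, so bare oxide will be my PMMA-wetting reference.

3. If brushed carbon prefers PS and brushed oxide prefers PMMA, I will expect a plug. A neutral or PS-wetting floor might prevent it in later lots, though only simulations support that. If the walls prefer PMMA, I cannot rely on this prediction.

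4. I will measure the polymer beneath the opened holes by cross-sectional TEM. This matters most, because a thickness borrowed from another geometry, fill level or grafting bake may not apply.

5. I will run directional oxygen plasma before the fluorocarbon etch. Its time will be residue thickness divided by the in-hole etch rate, plus overetch, and I must confirm that enough mask will survive.

6. After the oxide etch, I will strip the mask and check that the holes are open and correctly sized. Even a thick plug can allow good transfer once cleared, so finding one would be no reason to scrap the lot.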